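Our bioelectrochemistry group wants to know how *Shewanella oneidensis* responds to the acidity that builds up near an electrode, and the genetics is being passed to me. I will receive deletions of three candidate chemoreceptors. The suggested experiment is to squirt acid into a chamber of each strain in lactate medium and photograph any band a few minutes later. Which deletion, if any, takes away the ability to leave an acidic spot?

A late photograph cannot settle that for me. In *Helicobacter pylori*, a receptor mutant that makes no band after bulk acid addition still swims clear of a point source in seconds. That species also has acid receptors that substitute for one another, hiding the effect of single deletions. I should design for both possibilities in *Shewanella*, without assuming it uses the same receptors.

I will therefore combine the three deletions into pairs and a triple, and include a nonchemotactic control. Each will be filmed alongside the parent in our lactate medium at its usual temperature. For a tiny, steady source, I will start with a microinjection needle holding 100 mM HCl at 30 hPa.

Each recording will run at 30 frames per second from 8 seconds before insertion to 30 seconds after. I will tally swimming tracks every six frames and scale them to the pre-insertion level, using four recordings per strain.

I will tell the group that a strain is escape-defective only if it goes on swimming around the tip while the parent moves out.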